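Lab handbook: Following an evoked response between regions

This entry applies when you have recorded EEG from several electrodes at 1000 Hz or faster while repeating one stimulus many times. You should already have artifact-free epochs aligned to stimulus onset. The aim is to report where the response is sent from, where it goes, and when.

1. Run the General Linear Kalman Filter on every epoch independently, with both adaptation constants around 0.02 and lags spanning your longest delay. One shared fit can chase noise and obscure the source at these rates.
2. Calculate squared partial directed coherence per epoch, then average, because averaging damps chance connections. Report that peaks run late.
3. Before any shared fit, downsample with antialiasing or lower the constants toward 0.001 to restrain overfitting.
4. Compare the network with anatomy and vary the settings, because they are provisional and goodness of fit will not expose a wrong source.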